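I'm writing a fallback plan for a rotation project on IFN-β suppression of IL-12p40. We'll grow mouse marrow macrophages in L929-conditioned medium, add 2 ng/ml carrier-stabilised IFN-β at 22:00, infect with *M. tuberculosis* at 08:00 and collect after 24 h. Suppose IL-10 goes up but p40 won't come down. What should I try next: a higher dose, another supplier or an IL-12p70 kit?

All three fallbacks preserve the head start that your inhibitor has over the trigger. A signal can set off several processes that develop at different speeds, and which one prevails may depend on when the trigger lands. Seeing one inhibitory mediator increase therefore doesn't tell you the net result.

In your scenario, the extra IL-10 would suggest that the interferon is active. But the macrophages would also have had ten hours with it before sensing bacteria, probably becoming primed. Expect that to push p40 upward. You could spend the rotation replacing good reagent, or decide that the suppression isn't reproducible. A p70 kit is unlikely to help, since very little p70 is made under these conditions.

Change the clock first, ideally in the main plan. IFN-β given around infection suppresses p40 and TNF-α, while the same dose given 8–12 h earlier enhances them in spite of the IL-10. That reversal has only been lightly tested, and at one dose, so there's no telling what a higher dose would do.

Stay at 2 ng/ml and treat separate wells at 22:00, 06:00 and 08:00. Infect them all at 08:00 alongside untreated wells, with the same medium changes, and measure p40, TNF-α and IL-10. The 06:00 and 08:00 additions should lower p40, the latter to around a third of control, while the 22:00 addition should raise it. If so, adopt addition at infection for the project.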